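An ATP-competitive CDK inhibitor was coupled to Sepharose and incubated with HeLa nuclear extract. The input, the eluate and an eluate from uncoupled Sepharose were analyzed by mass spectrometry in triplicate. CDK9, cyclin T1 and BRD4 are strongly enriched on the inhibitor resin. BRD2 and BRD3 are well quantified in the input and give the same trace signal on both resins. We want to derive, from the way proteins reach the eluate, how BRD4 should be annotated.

Most people would first look up BRD4's partners, find CDK9-cyclin T, and call BRD4 a passenger. To see whether that holds, write the signal as a sum:

BRD4 signal = background + capture through CDK9 + capture through bromodomains.

Uncoupled resin measures the first term. The second requires BRD4's C-terminal motif, which recruits CDK9-cyclin T. The third arises when a kinase inhibitor also occupies acetyl-lysine pockets, as chemically diverse inhibitors can. Recovering CDK9 cannot separate those last two terms.

BRD2 and BRD3 have closely related bromodomains but lack the motif, so for them the sum reduces to:

BRD2 or BRD3 signal = background + capture through bromodomains.

Had all three proteins risen above background, they would be putative direct binders pending competition. Here BRD2 and BRD3 were available in the extract and stayed at background, so their bromodomain term is about zero. BRD4's is probably negligible too, which leaves the kinase route.

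The usual reading therefore stands. Annotate BRD4 as a kinase partner, probably captured indirectly through CDK9-cyclin T1.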